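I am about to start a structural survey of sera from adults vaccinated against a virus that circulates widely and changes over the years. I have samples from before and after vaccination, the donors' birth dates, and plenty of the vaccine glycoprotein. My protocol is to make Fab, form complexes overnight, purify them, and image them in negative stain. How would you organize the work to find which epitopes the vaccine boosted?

A quick map on the vaccine glycoprotein could label a site unresponsive when its antibodies had actually risen. Memory cells from earlier infections can be activated by weak, multivalent contact, but their individual Fabs may let go during purification. A longer incubation will not prevent that loss.

Use the birth dates to select older strains your donors probably encountered, and express those glycoproteins now. Mix each donor's earlier and later Fab with each antigen, including the vaccine's, in separate reactions. The earlier sample on the old strain is essential, since binding there might simply predate vaccination. Stain quickly after purification and keep the timing uniform.

Next, assess the change on one antigen at a time, and merge all new or increased sites into a single map. Follow up sites unique to an old strain with competition assays on both sera.

This advice rests on little direct evidence, so try the panel on several donors and keep whichever antigens reveal extra sites. Describe anything you still cannot see as undetected rather than absent.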